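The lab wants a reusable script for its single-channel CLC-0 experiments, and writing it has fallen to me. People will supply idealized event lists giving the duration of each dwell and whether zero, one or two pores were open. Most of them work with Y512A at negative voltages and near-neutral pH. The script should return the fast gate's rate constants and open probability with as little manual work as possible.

Simply summing the lists would build a bias into everyone's results. Y512A's slow gate keeps closing, and its shorter closures, under 200 ms, overlap the fast closed-time tail. They inflate zero-current time, depressing open probability and opening rate even after users delete obvious gaps.

My script will therefore begin by plotting cumulative zero-current dwells semilogarithmically and fitting the early linear region for τ₀. It will reject whole zero-current events above 5τ₀, including the transitions on either side. I expect a threshold near 50 ms at −60 mV and pH 7.4, but will refit each file because voltage, chloride, pH and temperature matter.

Only then will it total the level times T and transitions N, returning Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁).

No threshold catches slow closures as brief as fast ones. If N₁₂/T₁ clearly exceeds α, the script will recommend fitting explicit inactivated states or recording from the cleaner C212S mutant.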